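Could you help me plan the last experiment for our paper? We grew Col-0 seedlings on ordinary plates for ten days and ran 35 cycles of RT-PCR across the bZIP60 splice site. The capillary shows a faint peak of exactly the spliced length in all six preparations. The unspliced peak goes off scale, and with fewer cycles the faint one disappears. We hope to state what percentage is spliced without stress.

Amplify genomic DNA alongside the seedlings and subtract its spliced-size signal before claiming basal splicing. Use replicates with matching unspliced input and identical conditions. Unspliced bZIP60 can itself yield that peak during PCR, probably through its double hairpin, so six repeats cannot settle the question.

Your saturated peak would inflate a percentage. Process serial dilutions of in vitro transcribed spliced RNA like the samples, and report copies per microgram minus the genomic background. Unless the seedlings exceed mean background by three standard deviations, write that no splicing was detected above it.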